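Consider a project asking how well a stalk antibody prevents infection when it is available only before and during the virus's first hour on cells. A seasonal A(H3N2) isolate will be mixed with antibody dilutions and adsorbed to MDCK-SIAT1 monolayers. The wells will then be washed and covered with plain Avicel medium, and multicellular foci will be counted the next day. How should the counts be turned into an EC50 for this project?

Start with what produces a focus. Let N be the number of initial infections and p the fraction that spread far enough to be counted. The expected count is F = N × p. Relative to untreated wells, the remaining fraction is F/F₀ = (N/N₀) × (p/p₀).

Antibody in the overlay has the chance to act on infections still getting started and on their later spread. This matters when the goal is overall potency. One stalk antibody is known to give an EC50 about 3- to 17-fold higher after washout than under continuous exposure, with some influenza A viruses on these cells.

This project, though, defines exposure as ending with adsorption. The washed wells therefore give exactly the ratio it asks for. Adding antibody afterward would let the ratio reflect inhibition outside the chosen period.

Wash treated and untreated wells identically, divide each treated count by the untreated mean, and fit that fraction against log concentration. Keep the overlay plain, and report the concentration giving F/F₀ = 0.5 as the EC50 for exposure during preincubation and adsorption.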